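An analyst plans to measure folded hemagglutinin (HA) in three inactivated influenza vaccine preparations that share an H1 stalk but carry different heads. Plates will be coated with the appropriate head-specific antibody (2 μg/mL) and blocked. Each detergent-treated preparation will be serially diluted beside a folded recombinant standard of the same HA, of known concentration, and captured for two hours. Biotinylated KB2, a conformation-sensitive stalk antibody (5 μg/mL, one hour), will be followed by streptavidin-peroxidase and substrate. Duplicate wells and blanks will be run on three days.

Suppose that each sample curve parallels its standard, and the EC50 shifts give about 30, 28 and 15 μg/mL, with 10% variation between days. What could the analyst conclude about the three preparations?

A signal requires both capture through the head and an intact KB2 epitope on the stalk. One possible concern is that the values reflect KB2's binding preferences, since different heads could alter access to the shared stalk. Each preparation, however, is compared with a folded standard of the same HA, so differences in capture efficiency and KB2 affinity largely cancel. To create the observed gap, KB2 would have to respond about twofold differently to folded vaccine HA and its matched standard in just one case. Nothing here suggests that, and another conformational stalk antibody would probably give similar values.

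A second concern is that misfolded HA competes for capture sites. A substantial misfolded fraction would lower the upper plateau, while an EC50 fitted to that lower plateau would tend to track total captured HA. A half-misfolded preparation would therefore give a visibly flattened curve, provided the reader was not saturated. Parallelism in the usual sense, with matching slopes and plateaus in unnormalised data, argues against this and supports using the horizontal shifts.

The analyst can conclude that the preparations contain about 30, 28 and 15 μg/mL of HA with folded stalks, relative to their matched standards. The first two differ by about 7% and are indistinguishable given 10% variation between days. The third contains about half as much, a difference well beyond that variation. This does not mean that half of its HA is misfolded: it more likely contains less HA, and stating a folded percentage would require a separate measurement of total HA.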